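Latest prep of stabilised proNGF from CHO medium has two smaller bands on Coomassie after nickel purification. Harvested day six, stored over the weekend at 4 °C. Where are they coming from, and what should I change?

Most likely they are clipped proNGF. The prodomain has other basic sites that remain vulnerable, and a late harvest plus weekend storage gives proteases time to work.

1. Blot fresh medium, stored medium and eluate with an antibody to mature NGF. Bands that grow with storage indicate clipping, while negative bands suggest CHO contaminants. If they sit just below proNGF, check for glycoforms with PNGase F.
2. Harvest on day three or four, above 90% viability. Add EDTA-free inhibitors and purify cold that day, or freeze the clarified medium.
3. Wash with 20 to 40 mM imidazole and polish by cation exchange.

If early, fresh medium is already clipped, map the cuts by N-terminal sequencing and mutate those sites. Another host is also worth trying, since a mutant cut in one cell line may stay intact in another. Keep this prep out of bioassays, since mature NGF could dominate the response.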